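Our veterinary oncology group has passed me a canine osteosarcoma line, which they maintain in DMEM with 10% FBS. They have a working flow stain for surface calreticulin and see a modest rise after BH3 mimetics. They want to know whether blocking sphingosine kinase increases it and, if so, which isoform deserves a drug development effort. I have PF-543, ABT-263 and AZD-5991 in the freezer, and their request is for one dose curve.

A curve in their growth medium could send them after the wrong enzyme. FBS contains sphingosine-1-phosphate (S1P), which acts on surface receptors and can enter cells. I could shut down SphK1 while the medium kept supplying its product, see a response only at micromolar PF-543, and wrongly credit SphK2. Delipidated serum therefore belongs in my first experiment.

1. I will seed in complete medium, wait 24 hours and rinse. All treatments will go into 5% delipidated FBS, with parallel wells in 5% ordinary FBS, preferably from the same lot.
2. I will find a submaximal mimetic dose for each medium, because lipid removal may sensitize cells. My starting point in delipidated serum is 0.25 µM ABT-263 plus 0.125 µM AZD-5991.
3. I will titrate PF-543 with and without mimetics, co-treating for 20–24 hours. The deciding dose is 100 nM, while 5 µM counts as nonselective. These doses come from human cells, so I must verify SphK1 inhibition in the dog line.
4. For each medium, I will calculate enhancement as calreticulin with mimetics and inhibitor divided by calreticulin with mimetics alone.
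5. If nanomolar drug enhances the signal in delipidated serum, that supports SphK1 inhibition being enough there. If it still takes micromolar drug with SphK1 demonstrably blocked, I will favor SphK2 or an off-target action. A micromolar response in ordinary serum alone assigns nothing.
6. I will confirm the isoform genetically, again in delipidated serum, since outside S1P could also hide a knockout's effect.
7. I will measure S1P in the ordinary medium and restore that concentration on albumin. The nanomolar effect should shrink if S1P was hiding it.

That last check matters because the approach rests on thin evidence, and delipidation also removes other lipids and may alter free drug levels. I will also warn the group that nanomolar activity in a dish may not hold in a dog, whose blood is rich in S1P.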